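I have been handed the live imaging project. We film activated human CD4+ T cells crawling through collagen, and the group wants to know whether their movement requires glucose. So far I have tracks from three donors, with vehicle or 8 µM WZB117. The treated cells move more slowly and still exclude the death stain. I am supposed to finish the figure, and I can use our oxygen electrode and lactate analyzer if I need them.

Living cells can still be short of mitochondrial ATP. In this cell type, WZB117 can depress respiration from 1 µM, while a complete glycolytic block takes about 100 µM. Our slow crawlers could reflect either effect. Labs disagree on this, so I need my own measurements of both pathways.

I will record baseline oxygen use in glucose-free medium with glutamine, then give separate samples vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug for 25 minutes. Any decline then cannot come from blocked glucose entry. Next I will add 1 g/L glucose, follow lactate production, and confirm its source with 4.5 g/L 2-deoxyglucose.

Retained respiration is the oxygen rate just before glucose over baseline, normalized to vehicle. Glycolytic inhibition is one minus the drug-to-vehicle ratio of glucose-driven lactate production.

I need strong inhibition with respiration and survival inside the vehicle range across donors, including under our imaging conditions. Probably no dose will manage that, so I will also plan movies with glucose removed and then restored.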